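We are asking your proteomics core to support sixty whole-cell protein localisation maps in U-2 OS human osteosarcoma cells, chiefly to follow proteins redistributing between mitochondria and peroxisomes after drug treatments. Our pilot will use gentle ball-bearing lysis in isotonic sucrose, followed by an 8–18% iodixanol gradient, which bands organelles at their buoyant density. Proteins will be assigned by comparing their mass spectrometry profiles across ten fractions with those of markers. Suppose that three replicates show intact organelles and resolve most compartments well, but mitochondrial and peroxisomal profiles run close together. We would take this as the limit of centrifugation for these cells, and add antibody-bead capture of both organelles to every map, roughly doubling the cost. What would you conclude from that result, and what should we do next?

Your proposal depends on the overlap being a property of the organelles that no spin could overcome. The pilot, though, would test only their buoyant density in one medium, so I would first ask what else could bring the profiles together.

Damage could do it, but your organelles are intact. A badly formed gradient is unlikely when other compartments resolve in three replicates. Physical tethering is possible, since these organelles do make contacts, but it would have to hold much of the peroxisome population through lysis to explain the result.

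The simpler possibility is that separate particles have similar densities. Iodixanol's reputation for separating them comes largely from liver, whose peroxisomes are unusually large and dense. From general knowledge of cultured cells, I would expect U-2 OS peroxisomes to be smaller and possibly lighter, close enough to mitochondria that ten fractions would blur them. A shallower gradient might help, but it would do little if the density distributions really overlap.

Equal density does not mean equal sedimentation speed, however. Speed scales roughly with diameter squared, so a mitochondrial fragment two or three times wider than a peroxisome would travel about four to nine times faster. Banding at equilibrium discards that difference. With sequential pelleting, mitochondria should come down mostly at a few thousand g, while peroxisomes should be weighted towards later pellets. Your assignments need only reproducibly different profiles, so impure pellets are acceptable.

I would therefore conclude that this gradient separates the pair poorly, and that the limit of centrifugation remains untested. I think separation by size is more likely than not to work, although labs have had mixed results separating this pair that way, and drugs that fragment mitochondria could narrow the gap.

Please hold off on the beads and repeat the pilot in triplicate with the same lysis, using differential centrifugation with several steps between about 1,000 and 20,000 g, followed by faster spins. Include the treatment most likely to fragment mitochondria. If the two marker sets separate in both treated and untreated cells, we should use that method for all sixty maps.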